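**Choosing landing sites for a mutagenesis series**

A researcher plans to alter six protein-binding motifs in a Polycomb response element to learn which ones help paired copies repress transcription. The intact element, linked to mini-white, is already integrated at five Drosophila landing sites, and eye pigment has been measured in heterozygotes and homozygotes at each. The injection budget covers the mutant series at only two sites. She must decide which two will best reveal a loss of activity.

Choosing the palest homozygotes could discard the best sites. Mini-white alone can rise far beyond twofold in homozygotes, by an amount that depends on position, so even a doubling can hide strong silencing.

She should first measure the fragment-free reporter at all five sites, alongside test flies of the same age and sex. At each site, she divides the test line's heterozygote/homozygote pigment ratio by the fragment-free line's ratio. The mutants belong at the two sites where this pairing-sensitive silencing score is highest and clearly above 1, allowing for uncertainty in all four measurements.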